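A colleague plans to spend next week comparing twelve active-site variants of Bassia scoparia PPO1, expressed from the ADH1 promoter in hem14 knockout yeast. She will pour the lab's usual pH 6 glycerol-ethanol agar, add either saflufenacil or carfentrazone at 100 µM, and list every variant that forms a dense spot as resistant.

Her list could label sensitive variants as saflufenacil-resistant. That compound inhibits this yeast less at pH 6 than at pH 3, while carfentrazone behaves oppositely. One hunch is that acidity helps saflufenacil get into cells. She should plate wild type first, using 500 µM saflufenacil at pH 3 and 100 µM carfentrazone at pH 6, and smaller doses are worth a shot. A dense spot counts only where wild type is suppressed. Any compound that cannot suppress it should go to enzyme or whole-plant assays.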